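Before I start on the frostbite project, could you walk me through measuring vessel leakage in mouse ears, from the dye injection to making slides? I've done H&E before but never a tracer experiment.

I'd use Evans blue, which binds albumin and marks where it escapes, with frozen sections, because paraffin processing and staining can wash it out. Once it's on your animal protocol:

- Make 0.5% dye in saline and filter sterilise it.
- Injure one ear under anaesthesia with analgesia, keeping the other as the control.
- At a fixed time after rewarming, inject 100 µL by tail vein. The nose and paws should turn blue within minutes, while a tail bleb means a miss.
- After 30 minutes, photograph the ears and perfuse with saline under terminal anaesthesia.
- Take matching punches, mince and extract in formamide at 55 °C for 24 to 48 hours, then read at 620 nm against standards. Report dye per area, since oedema inflates weight.
- Freeze a strip spanning the injury border on edge in OCT, and cut at 10 µm onto charged slides.
- Air dry in the dark and image unwashed with a Cy5 filter at fixed exposure. Use neighbouring sections for H&E.

Include an uninjected mouse for autofluorescence, and avoid ear tags and forceps pinches, which cause leaks. Badly frozen tissue may lose blood flow, so a pale centre doesn't mean intact vessels. If you need immunostaining too, use lysine-fixable 70 kDa fluorescent dextran instead.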